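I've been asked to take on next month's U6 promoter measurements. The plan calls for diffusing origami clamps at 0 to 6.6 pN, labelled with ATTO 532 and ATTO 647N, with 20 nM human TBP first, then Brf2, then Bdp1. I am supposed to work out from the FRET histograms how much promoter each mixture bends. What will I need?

Above all, I need the same labelled U6 as a free duplex, measured bare and with each mixture. These proteins on origami give surplus counts around E = 0.4–0.5 that the duplex doesn't, and clamps without protein won't warn me. The comparison will tell me what depends on the construct, though it won't decide between an artefact and a partly bent complex.

I mustn't simply cut out that window, because U6 bent by TBP alone also sits near 0.4. That population shrinks as force rises and moves to high FRET with Brf2, so it stays in my bent count.

The Brf2 samples should separate the outer peaks well enough to size the surplus. I'll refit those with the middle Gaussian left out, held and floating, covering as wide a range of bent fractions as possible. If the duplex lacks the surplus, its floating area is level within replicate error and my conclusions survive each fit, I'll carry it through all protein-containing clamp histograms as a fixed-area nuisance term, alongside unbent and bent.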